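A hasty reader of next-day blots would decide that the antioxidant tempol does nothing to protein damage in inflamed mouse skin. The damage marker actually falls within half an hour, then returns, possibly because inflammation replenishes it once the drug clears.

In worm embryos, a DNA-unwinding enzyme missing from chromosomes at division seems never to have assembled. Yet it can assemble, fail to activate and disappear, perhaps through instability. Both inspections come after the evidence has gone.

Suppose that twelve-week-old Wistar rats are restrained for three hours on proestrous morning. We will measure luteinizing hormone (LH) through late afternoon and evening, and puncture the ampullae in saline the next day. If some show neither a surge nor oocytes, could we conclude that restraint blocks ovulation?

This plan also looks once for something temporary, so an early event could pass for none. Oocytes leave the ampulla, as the enzyme leaves chromosomes, and LH, like the damage marker, returns to its former level. Blockade could be overestimated. Some stressed mice with these findings have oocytes further down, apparently ovulated early. In rats this is only a suspicion, but since oocytes move on, a wider search can test it.

1. Collect both oviducts intact, when controls have ampullary oocytes.
2. If an ampulla is empty, tease open the entire oviduct.
3. Record number and position, treating downstream oocytes as suggesting early ovulation.
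4. Report "no ovulation detected by collection" only when both fully searched oviducts are empty.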